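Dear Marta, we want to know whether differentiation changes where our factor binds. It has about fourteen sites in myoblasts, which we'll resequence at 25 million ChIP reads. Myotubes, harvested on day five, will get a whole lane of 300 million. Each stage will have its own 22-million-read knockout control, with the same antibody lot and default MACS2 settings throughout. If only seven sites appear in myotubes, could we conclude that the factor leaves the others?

Not on that evidence alone, and the read counts show why. One of your comparisons is balanced, while the other depends on a large numerical correction. Scaled-down data needn't behave like data collected at the smaller size, so identical settings can conceal unequal sensitivity.

Your myotube library is nearly fourteen times deeper than its control. With so few sites, MACS2 can drop about half the peaks in that situation, so unchanged binding could look just like withdrawal from seven sites. The cause is unknown, and the evidence covers only one factor and an early release, so your own files will have to decide it.

MACS2's internal scaling does not replace drawing fewer reads. Take five random myotube subsets of 25 million reads, before duplicate removal, and call each against the myotube knockout at q = 0.05. If the missing peaks return, their disappearance was computational.

Next, look below the default threshold. Call the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, using the cross-correlation fragment length for L. Run irreproducible discovery rate analysis on all pairs, keep peaks consistently passing 0.01, and compare them with the default subset calls. For any site still absent, do ChIP-qPCR against the knockout at both stages before claiming that the factor has left.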